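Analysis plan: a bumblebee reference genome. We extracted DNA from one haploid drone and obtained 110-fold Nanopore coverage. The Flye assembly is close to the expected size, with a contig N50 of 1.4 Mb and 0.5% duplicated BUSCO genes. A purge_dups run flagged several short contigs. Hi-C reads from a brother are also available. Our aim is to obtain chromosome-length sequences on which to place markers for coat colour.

We will polish the existing contigs and scaffold them with Hi-C. Repeatedly discarding reads assigned to haplotigs and reassembling is useful when two divergent haplotypes fork the assembly graph, leaving duplicates and breaks that one purge cannot resolve. Our drone is haploid, so his reads contain no second haplotype, and filtering would risk deleting real sequence. The flagged contigs are probably repeats or assembly artefacts, and we will inspect their depth and alignments before excluding any. We will then review the contact map, report size, N50 and BUSCO scores, and place the markers.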